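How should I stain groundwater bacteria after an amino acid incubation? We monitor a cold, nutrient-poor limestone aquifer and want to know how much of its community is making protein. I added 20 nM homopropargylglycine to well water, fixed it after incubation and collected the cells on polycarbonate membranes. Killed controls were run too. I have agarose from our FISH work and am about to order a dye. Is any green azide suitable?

Best answer: Most people embed the membrane, click on a standard azide and count in place, but that loses dim cells, which yours probably are. Early agarose makes the background about twice as high, and standard azide can halve the number you detect.

Order Alexa Fluor 488 picolyl azide, whose copper-binding group makes the reaction more efficient. Use it at 5–10 µM in 300 µl of freshly made copper click mix per uncoated wedge, for 30 minutes at room temperature away from light. Follow with three ultrapure water washes and 10 minutes at 37 °C. Save the agarose until then, if you need it for CARD-FISH.

For faint signals, let the wedge dry cells-down on a slide bearing a thin layer of 3% gelatine and pull the membrane off. Expect around threefold less background. Score DAPI-matched signals at one exposure, keeping killed-control positives below 2%.

This advice rests on limited marine work, so test it on your own water, counting cells before and after transfer and inspecting the peeled membrane.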